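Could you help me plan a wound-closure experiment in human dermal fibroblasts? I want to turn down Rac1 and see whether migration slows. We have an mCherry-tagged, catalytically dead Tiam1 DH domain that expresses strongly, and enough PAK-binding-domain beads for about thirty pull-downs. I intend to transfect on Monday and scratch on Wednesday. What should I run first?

First find out which way the fragment moves activity. The DH domain is also where myosin II grips and suppresses Dbl-family GEFs, so your dead copy may occupy that inhibitor and free working GEFs. Run mCherry alone, wild-type DH and dead DH with identical serum exposure. Calculate active over total Rac1 and Cdc42, relative to mCherry. Similar rises at equal expression suggest a noncatalytic effect, which you should follow up by checking whether endogenous Tiam1 loses bound myosin. Reports are mixed, so let your own measurements decide whether this construct is an inhibitor.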